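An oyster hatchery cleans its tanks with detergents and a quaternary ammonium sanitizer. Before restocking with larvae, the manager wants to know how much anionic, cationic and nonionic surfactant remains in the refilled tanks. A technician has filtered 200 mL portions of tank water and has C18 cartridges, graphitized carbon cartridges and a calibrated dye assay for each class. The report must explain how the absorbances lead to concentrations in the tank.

Assay the two cartridge extracts individually, and add only the calculated amounts. This rule follows from tracing the residues through the analysis.

Pass the filtered water over C18, save the effluent, and apply it to carbon. Most recovered detergent anionics end up on the first sorbent and most recovered sanitizer on the second, while nonionics divide between them. Carbon receives only what C18 let through, so nothing is counted twice. For any class, the recovered amount is therefore n = n₁ + n₂.

Measuring n directly in a merged extract would require each dye to ignore the other classes. However, anionics suppress the cationic color, probably by tying up cationics in ion pairs, and the sanitizer could read as absent. Cationics also respond in the cobalt thiocyanate test and get counted as nonionics. Measuring n₁ and n₂ apart reduces these errors.

To obtain them, collect an 8 mL acetonitrile eluate from each cartridge in a different tube. Remove the solvent under nitrogen and reconstitute in known volumes of ultrapure water, V₁ and V₂, near 4 mL. Neither term can be assumed zero, so each tube supplies 1.1 mL for anionics, 1.1 mL for cationics and 1.5 mL for nonionics. Treat a procedural blank for each sorbent identically.

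With calibration slope m and a dilution D beyond that of the standards, absorbance follows A − A_blank = mC/D. Rearranging gives C = D × (A − A_blank)/m. Since n₁ = C₁V₁ and n₂ = C₂V₂, the tank concentration is (C₁V₁ + C₂V₂)/V_sample.

This derivation assumes negligible remaining interference and complete recovery. Test the first assumption by fortifying a replicate of each extract with cationic standard, and question nonionic results where cationics are similarly abundant. Test the second by extracting a mixed standard in salt water and reporting the recoveries. Commercial cleaners may differ from the few surfactants characterized this way. Regard the sanitizer result as probably low, and never take a nondetect alone as proof of a clean tank.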